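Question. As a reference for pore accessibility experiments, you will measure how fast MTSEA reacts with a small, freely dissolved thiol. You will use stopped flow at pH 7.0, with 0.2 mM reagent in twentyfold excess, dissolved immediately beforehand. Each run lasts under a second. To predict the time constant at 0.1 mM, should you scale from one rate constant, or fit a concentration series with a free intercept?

Model answer. Hydrolysis takes minutes, so it is negligible with fresh reagent and such brief runs.

Extrapolating from one dose is unsafe if the response has levelled off. Platelets, for example, keep their shape after losing half their pulling force, probably because shape needs little motor activity. Pore modification can level off too, so that dilution slows it less than predicted, probably because bound reagent waits for the cysteine to be exposed.

That requires a slow step which more reagent cannot accelerate. A small dissolved thiol has no binding pocket and no protein to uncover it, and its reaction is simply bimolecular. Take the first option: calculate k from τ = 1/(kC), and predict twice the time constant at 0.1 mM.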